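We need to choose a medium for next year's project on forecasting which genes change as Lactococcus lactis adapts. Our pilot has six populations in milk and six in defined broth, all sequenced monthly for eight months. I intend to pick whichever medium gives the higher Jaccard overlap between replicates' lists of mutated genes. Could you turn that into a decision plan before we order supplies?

Choose on lasting changes, because mutations detected in only one month can pad the lists with unshared genes and make a predictable medium score badly. An abundance cutoff or chance adjustment will not reliably prevent that.

Calculate mean Jaccard overlap, intersection divided by union, twice per medium. First use all mutations, then only those individually detected in two or more months in the same population. Compare both gaps, permuting population labels. Favour the medium that clearly leads after filtering. If the lead disappears, the pilot supports neither, so let cost and convenience decide.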